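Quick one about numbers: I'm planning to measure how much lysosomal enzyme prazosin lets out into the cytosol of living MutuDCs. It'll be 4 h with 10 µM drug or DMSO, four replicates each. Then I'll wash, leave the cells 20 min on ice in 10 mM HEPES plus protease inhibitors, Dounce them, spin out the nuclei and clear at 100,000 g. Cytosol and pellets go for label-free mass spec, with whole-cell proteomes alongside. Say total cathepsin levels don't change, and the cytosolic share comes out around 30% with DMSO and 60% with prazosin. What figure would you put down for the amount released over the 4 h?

The tempting calculation is 60% minus 30%, or 30% of the total enzyme. It assumes that preparation breaks lysosomes equally in both groups, so the lysosome's history matters.

Healthy cells keep very little cathepsin in the cytosol. A 30% share with DMSO therefore indicates that the procedure itself releases a great deal. Twenty minutes in 10 mM HEPES without osmotic support swells the cells and their organelles, and Douncing then shears them.

A prazosin-treated lysosome enters that step in a different condition. Prazosin is a lipophilic weak base that can accumulate in acidic compartments, and over four hours it is likely to swell them and perturb their membranes. Such a lysosome could retain all its enzymes in the living cell, yet burst more readily when water rushes in and the pestle passes. Those enzymes would appear in the same supernatant as any that had truly leaked. Unchanged whole-cell totals exclude a change in abundance but cannot show when the enzymes escaped.

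This effect could plausibly account for the whole difference. If preparation breaks 30% of the remaining lysosomes in both groups, the true release is (60 − 30)/70, or about 43%. If the drug instead raises breakage from 30% to 60%, the true release is zero. With so much breakage already occurring in controls, that doubling is quite credible.

No figure for release over the four hours can be assigned from these data. The defensible statement is that prazosin increases the soluble cathepsin share after hypotonic homogenisation by 30 percentage points, reflecting leakage, fragility or both. Measuring release calls for brief isotonic extraction with digitonin, titrated in both groups to free cytosolic LDH while leaving control lysosomal enzymes near baseline. Because fragile membranes could also respond differently to detergent, leakage should be confirmed in intact cells, for example by imaging the escape of preloaded fluorescent dextran.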